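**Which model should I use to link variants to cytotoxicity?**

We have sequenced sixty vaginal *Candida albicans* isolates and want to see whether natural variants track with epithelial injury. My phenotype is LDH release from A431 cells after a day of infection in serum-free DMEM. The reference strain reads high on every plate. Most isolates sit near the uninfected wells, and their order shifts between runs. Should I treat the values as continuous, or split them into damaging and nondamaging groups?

**Best answer**

Remeasure first, because either model would probably be fitting noise. Most vaginal isolates hardly form hyphae in serum-free DMEM, so their capacity for damage stays hidden. The reference filaments anyway, giving false reassurance.

Serum-starve confluent cells overnight in RPMI-1640, then infect for 24 hours in RPMI containing neither serum nor phenol red, at 0.01 yeasts per cell. Try a handful of isolates first, confirming hyphae and repeatable release above background. Then rerun the collection and model the continuous score, 100 × (isolate − uninfected)/(reference − uninfected), averaged over independent runs.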